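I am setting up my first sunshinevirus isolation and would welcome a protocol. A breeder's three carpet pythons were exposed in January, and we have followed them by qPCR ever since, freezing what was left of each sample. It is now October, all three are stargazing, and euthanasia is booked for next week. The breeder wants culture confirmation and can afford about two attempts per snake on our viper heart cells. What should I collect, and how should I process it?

Your best specimen is probably already in the freezer. Give each snake's first culture to its strongest oral-cloacal swab and its second to liver and kidney.

Stargazing makes brain tempting, but this far into infection you should expect lesions there and little chance of an isolate. Lung is similarly disappointing, even when it contains inclusions. Nobody has established why, although the brain injury may be partly immune-mediated. These snakes do keep shedding for months, and dirty swabs can be cleaned up.

1. Before euthanasia, take several more combined oral-cloacal swabs into buffered saline, and freeze part of each.
2. List the new and archived swabs for each snake by qPCR load, and pick the top one. Go right back to the early dates, because loads rise and fall and are often lower beyond roughly seven months. No minimum load for success is known.
3. Vortex that fluid, spin out the debris and put it through a 0.45 µm filter. Inoculate your cells using medium containing antibacterials and an antifungal.
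4. At necropsy, combine liver and kidney from the same snake, then homogenise and clarify them for the second culture. Pooling covers both organs with one flask.
5. Put brain and lung in formalin for the pathologist, and freeze leftover swab fluid and unfixed tissue.
6. Passage roughly once a week and check for syncytia. Confirm with qPCR on the supernatant, and run material from uninfected snakes in parallel.
7. Should both cultures fail, spend any further money on another high-load swab.

Tell the breeder that negative organ cultures would not rule out infection. A swab isolate proves that the snake was shedding infectious virus on that date, but it does not show that virus was in the brain lesions. These preferences come from limited experience, and swabs benefit from being picked across many dates, so note the date, load and outcome of each attempt to see whether they hold for you.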